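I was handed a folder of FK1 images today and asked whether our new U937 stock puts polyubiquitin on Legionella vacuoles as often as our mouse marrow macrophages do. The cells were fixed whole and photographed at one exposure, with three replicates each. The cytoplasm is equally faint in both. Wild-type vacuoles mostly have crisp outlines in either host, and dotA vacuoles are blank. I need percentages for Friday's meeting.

Could I be missing rings? That happens when cytosolic polyubiquitin stains brightly enough to drown the positive control, and then I would stain vacuoles from a postnuclear supernatant. Labs have conflicting experiences with U937, so our own stock needed a look. But its cytoplasm is faint, and wild-type and dotA are plainly different in both hosts. Isolation is unnecessary.

I'll pick at least 100 vacuoles per replicate independently of FK1, set my cutoff from dotA, and compare the intact-cell percentages. Something near 55–80% would be ordinary.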